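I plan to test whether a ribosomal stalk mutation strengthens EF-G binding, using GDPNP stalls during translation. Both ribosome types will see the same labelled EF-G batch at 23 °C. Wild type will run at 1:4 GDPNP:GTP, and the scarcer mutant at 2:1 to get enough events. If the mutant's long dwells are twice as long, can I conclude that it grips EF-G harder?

Labelling differences are the usual objection, but your shared batch removes them.

What does differ between your samples is the balance of a blocker and the substrate it competes with. If those can trade places on an enzyme that remains bound, that balance governs how soon a stall ends. Your mutant gets less chance of rescue, so it could show twice the dwell with a perfectly normal grip, and you'd credit the mutation with the buffer's work.

On bacterial ribosomes, raising GDPNP:GTP makes EF-G's long events longer as well as commoner, by severalfold over a wide range. The probable reason is that EF-G escapes by exchanging analog for GTP in place. Run both ribosomes at 1:9, 1:2 and 3:1 with the same total nucleotide, plus GTP alone. Correct for bleaching, and fit slow lifetime and slow fraction separately for every condition. Overlapping curves would leave no evidence for a mutant effect. A gap at matched ratios would implicate the mutation, though it could reflect slower nucleotide exchange rather than a tighter grip.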